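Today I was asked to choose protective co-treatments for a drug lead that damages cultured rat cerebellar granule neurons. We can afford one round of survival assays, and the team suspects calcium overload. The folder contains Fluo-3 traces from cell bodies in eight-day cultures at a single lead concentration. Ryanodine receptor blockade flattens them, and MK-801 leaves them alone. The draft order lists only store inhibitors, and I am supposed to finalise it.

Approving this order now could drop NMDA antagonists while the lead is driving a large influx through their target. Both inhibitor results come from somata, where stores are plentiful. Entry along neurites could be invisible there. So far I can say only that the somatic rise needs stores.

First, I will set up vehicle and several lead concentrations, including the damaging one and one about threefold higher, since somatic sensitivity to MK-801 may emerge only higher up. Each gets no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, or both treatments. Ryanodine alone can fail against some releasers. I will verify the MK-801 against glutamate.

Next, I will image with neurites in focus, using fixed rules on baseline frames to mask somata, neurites, and everything cellular. Each mask must detect NMDA. I will subtract background and read (F − F₀)/F₀ against each mask's baseline at about one and five minutes.

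My decision rests mainly on uptake, because the neurite explanation is likely but unproven. I will give ⁴⁵Ca with the lead for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count.

The blockers move resting uptake, so I need fractional block = 1 − (lead with blocker − blocker alone)/(lead − vehicle). I will not merge counts and fluorescence into source percentages, since they measure different things.

If MK-801 suppresses evoked uptake, it goes into the survival experiment, even though receptor activation may be indirect. If that uptake also persists under store blockade, store inhibitors would probably leave it running, so I will include a combined treatment. If a working uptake assay and the neurites both show no MK-801-sensitive response, the draft order is reasonable. Only the survival assays will tell me which calcium source matters for the damage.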